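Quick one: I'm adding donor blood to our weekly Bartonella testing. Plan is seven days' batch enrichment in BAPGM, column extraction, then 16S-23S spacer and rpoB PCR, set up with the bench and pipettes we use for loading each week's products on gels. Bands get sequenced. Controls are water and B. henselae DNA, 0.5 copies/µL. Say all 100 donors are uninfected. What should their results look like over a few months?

The shared bench and pipettes are the problem. A positive PCR holds roughly a billion or more copies per microlitre, and your assay is meant to detect a handful. Loading even the positive control contaminates pipette barrels and surfaces with perfect template for next week. Sequencing won't rescue you, because carried-over product reads as Bartonella, and both targets can carry over. One water control can easily miss sporadic contamination. Set up in a separate clean area with dedicated pipettes and filter tips, and take several uninoculated BAPGM blanks through everything.

As planned, expect some uninfected donors to give sequence-confirmed false positives, probably more as the months pass, matching your control or earlier positives.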